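In ¹³C-labelled pine compression wood, even when never dried, solid-state INADEQUATE NMR shows only some of the signals of β-(1→4)-galactan, with either direct polarisation (DP) or cross polarisation (CP). Expect to distinguish about two of each residue's six carbons: broad backbone signals near 78.5 and 74.5 ppm, and partly resolved terminal C4 and C5. A poor spectrum therefore does not mean that galactan is scarce.

Instead, use CP proton-driven spin diffusion (PDSD) and subtract opposite-wood slices. This reveals all the shifts of both 4-linked and terminal galactose, although lines remain much broader than in Arabidopsis. Neither comparison is like for like: the gain over INADEQUATE could come from the subtraction or the pulse sequence, and Arabidopsis spectra differ in species, wall composition and measurement conditions.

The likely reason INADEQUATE struggles is that the galactan is partly rigid and disordered. Its shifts also overlap those of cellulose, which could account for much of the difficulty. The procedure applies either way.

Record 2D ¹³C–¹³C CP-PDSD spectra of labelled compression and opposite wood identically. Use 30 ms mixing, 1 ms ramped contact, a 2 s recycle delay, 12 kHz spinning and about 7 ms of indirect acquisition. Process both with 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect one.

Extract slices at the galactose C4 shifts, 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones. At each, calculate difference = compression slice − k × opposite slice. First try the k that matches cellulose C4 at 89 ppm, then vary it and accept only a full galactose pattern that stays in place. For the backbone, expect C1 near 105 ppm, C2, C3 and C5 at about 72–75 ppm, and C6 near 62 ppm.

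Use the differences for assignment rather than quantification, because CP favours rigid material, and opposite wood contains some galactan and differs in other polymers. Sugar analysis, immunolabelling and solution-state HSQC are workable ways to confirm that galactan is present.

This holds for severe compression wood from Pinus radiata plantlets at 600 MHz and room temperature. DP INADEQUATE remains appropriate for mobile galactan, as in primary walls.

For other conifers, mature trees or mild compression wood, PDSD subtraction is the best bet, but first compare 1D CP and 2 s DP spectra of both tissues from one stem. These cannot identify galactan on their own, but additional sharp DP lines near 78.5 and 74.5 ppm in compression wood would make DP INADEQUATE the first thing to try.

By default, collect opposite wood alongside your compression wood and assign galactan from 30 ms CP-PDSD difference slices.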